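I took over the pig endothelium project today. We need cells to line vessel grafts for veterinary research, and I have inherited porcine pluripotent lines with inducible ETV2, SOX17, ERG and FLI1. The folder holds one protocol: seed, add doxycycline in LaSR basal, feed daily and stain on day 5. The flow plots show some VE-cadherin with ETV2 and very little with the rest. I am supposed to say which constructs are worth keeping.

What do these plots let me reject? So far, nothing. Nobody passaged the cells during induction or tried another base medium, and either omission can hide a good factor. Human SOX17 cultures that barely convert when left alone can become nearly half VE-cadherin-positive after sparse replating. Even ETV2 may be undersold, since in human cells it converts about a third in LaSR basal and the great majority in plain DMEM/F12.

I therefore need six core conditions per construct: LaSR basal, mTeSR and plain DMEM/F12, each with and without replating. I will keep maintenance medium and growth factors the same throughout and include wells without doxycycline. I will start at about 10% confluence, adding near-confluent wells because ETV2 can do well when crowded.

On day 2, I will lift the replating sets with Accutase, record what fraction I carry forward, and seed about 18,000 cells/cm² onto laminin-511 fragment with 5 µM Y-27632. Doxycycline stays on.

At harvest I want separate VE-cadherin, CD34 and CD31 scores, plus counts. Passaging might just select converting cells, so I will calculate yield as positive fraction times cells harvested, divided by the product of fraction replated and starting cells.

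Could I simply add FGF2 instead? With SOX17 it mainly supplies CD31, and I have no grounds to think it rescues unpassaged wells. I will try 25 ng/mL from day 2 afterwards, once I have titrated doxycycline and compared three to five days of induction.

I cannot assume that pig cells share human preferences, especially as the replating benefit is known mostly from one line. Any winner must repeat in another pig line and show acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. I will retire a construct only if it is expressed and still fails across media, densities and durations.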